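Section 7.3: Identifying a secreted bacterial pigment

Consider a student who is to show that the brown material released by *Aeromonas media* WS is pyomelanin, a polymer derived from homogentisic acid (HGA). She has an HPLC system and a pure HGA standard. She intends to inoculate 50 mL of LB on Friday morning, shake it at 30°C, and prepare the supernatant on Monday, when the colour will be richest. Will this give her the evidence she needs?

It will not, because the richest colour and the most precursor occur on different days. Under these conditions WS has its greatest HGA concentration on Saturday morning, about 24 h after inoculation. By Sunday none is detectable, yet the broth darkens until Monday. The HGA probably oxidizes quickly into products that continue to polymerize. Whatever the mechanism, Monday's chromatogram would appear to exclude the very pigment in the flask.

The student should inoculate on a day that lets her return 24 h later, as the first tint develops. Missing that time by half a day leaves a faint peak. She should centrifuge the sample for 10 min at 16,000 × g, mix each millilitre of supernatant with 100 µL of glacial acetic acid, centrifuge again and freeze it at −20°C. She can then run it on a C18 column at 290 nm beside the standard and a portion spiked before preparation.

To complete the identification, she should show that HGA and colour both vanish when *hppD*, the gene for HGA formation, is deleted, and both return when it is restored. Her first step is to move the inoculation to Monday and the sampling to Tuesday.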